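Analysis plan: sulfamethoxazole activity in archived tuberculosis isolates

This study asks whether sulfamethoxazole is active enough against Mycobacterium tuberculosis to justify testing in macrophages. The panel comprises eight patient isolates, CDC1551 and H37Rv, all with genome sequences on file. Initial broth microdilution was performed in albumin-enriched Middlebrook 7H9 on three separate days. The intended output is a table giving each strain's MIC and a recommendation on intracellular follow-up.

Strains will first be classified by metH status. Where MetH is defective, as in CDC1551, vitamin B12 represses the remaining methionine synthase, MetE, trapping methylfolate and sharply lowering sulfonamide MICs. Because 7H9 omits the B12 that host cells apparently provide, the initial values alone will exclude nothing.

Every strain, including MetH-intact H37Rv, will be retested unsupplemented, with B12, and with B12 plus 1 mM L-methionine. Light-protected cyanocobalamin will start at 1 µM and be increased until MICs plateau. Wells will receive about 10,000 washed cells and 0.03–64 µg/mL drug in doubling steps, with MTT readings after seven days at 37°C.

The primary outcome will be MIC without B12 divided by MIC with B12, reported by genotype. Sensitization retained with methionine will count against simple methionine starvation. Conditions whose drug-free controls fail to grow will be recorded as uninterpretable.

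Since supporting evidence covers few strains, both genotypes will proceed to macrophages in 10% fetal bovine serum, with treated and untreated colony counts at 0 and 72 hours. Any general claim will require activity against MetH-intact strains.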